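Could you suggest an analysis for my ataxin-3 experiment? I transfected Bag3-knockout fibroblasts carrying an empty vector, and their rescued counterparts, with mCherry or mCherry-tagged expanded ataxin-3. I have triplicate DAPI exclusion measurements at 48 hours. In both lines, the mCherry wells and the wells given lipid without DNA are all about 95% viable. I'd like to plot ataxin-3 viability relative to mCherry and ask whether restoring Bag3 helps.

Each reading combines background death, reagent injury, the burden of expressing a protein and any harm from ataxin-3 itself. Dividing by mCherry misleads when that expression burden selectively kills the knockout, because the lowered denominator disguises its sensitivity.

Your mCherry wells match your DNA-free wells in both of the lines you are actually comparing, so that is not happening here.

Go ahead with your plot. For each line and replicate, divide the ataxin-3 viable fraction by the mCherry viable fraction, then compare lines. A reproducibly higher ratio in rescued cells supports protection.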